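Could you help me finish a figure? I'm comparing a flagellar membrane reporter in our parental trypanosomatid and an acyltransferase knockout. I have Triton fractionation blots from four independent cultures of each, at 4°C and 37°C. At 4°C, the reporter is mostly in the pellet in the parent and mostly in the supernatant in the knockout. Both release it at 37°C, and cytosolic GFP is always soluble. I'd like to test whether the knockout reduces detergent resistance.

Quantify the 4°C blots you already have. Subtract background, divide pellet signal by soluble signal for each culture, and run Welch's t-test between the lines. Show 37°C and GFP as controls.

An intermediate extraction temperature becomes necessary when both lines pellet in the cold and dissolve in the warm, since those extremes can conceal unequal association. Your knockout already releases the reporter at 4°C, so the existing design reveals the difference. If the replicates bear it out, report reduced detergent resistance, leaving the mechanism open.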